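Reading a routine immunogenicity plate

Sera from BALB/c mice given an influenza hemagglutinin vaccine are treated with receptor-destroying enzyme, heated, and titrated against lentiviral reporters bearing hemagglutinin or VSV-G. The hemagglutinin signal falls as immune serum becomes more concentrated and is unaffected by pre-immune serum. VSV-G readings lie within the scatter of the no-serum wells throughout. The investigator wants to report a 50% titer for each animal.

A hasty verdict that these plates need repeating with another control would waste serum and discard valid data. Concern about VSV-G arises with ferret sera, which can neutralize it nonspecifically even after heat and enzyme treatment. For those samples, limited evidence favors starting with RdPro, a modified RD114 envelope, and verifying it in a pilot. Untested species call for trying both.

These sera come from mice, for which either envelope is a reasonable choice. Moreover, the control is already flat at the highest serum concentration, and the pre-immune samples spare the target. Keep VSV-G and analyze the plates normally.

Express each hemagglutinin reading as 100 × (signal with serum − background) / (signal without serum − background). Plot these percentages against log dilution, fit a sigmoidal curve, and report the reciprocal dilution at which infectivity crosses 50%. If a curve never crosses within the tested range, report its titer as beyond the relevant limit. Present the VSV-G and pre-immune curves alongside as evidence of specificity, and recheck the control if the serum source or preparation changes.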